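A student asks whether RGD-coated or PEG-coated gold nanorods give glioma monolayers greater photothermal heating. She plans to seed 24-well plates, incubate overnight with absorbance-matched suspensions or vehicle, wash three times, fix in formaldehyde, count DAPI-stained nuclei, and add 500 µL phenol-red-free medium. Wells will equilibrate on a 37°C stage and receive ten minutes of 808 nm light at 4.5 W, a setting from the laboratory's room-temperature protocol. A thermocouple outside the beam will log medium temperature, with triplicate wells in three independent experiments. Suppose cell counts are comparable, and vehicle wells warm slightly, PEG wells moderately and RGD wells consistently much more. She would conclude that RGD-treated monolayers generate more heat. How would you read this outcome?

The claim here is that RGD-treated monolayers generate more heat, so let's see what else could produce that ordering of temperatures. Unequal starting absorbance is covered by matching the suspensions, and unequal cell numbers by the nuclear counts. Three washes remove most free rods. Vehicle wells capture heating of the water, plastic and stained cells, while the thermocouple sits outside the beam and avoids direct illumination.

The borrowed laser setting deserves a closer look. Ten minutes at 4.5 W, starting from 37°C, could kill living cells and alter them during the measurement. But these cells are already fixed and counted, and our readout is medium temperature, so viability does not enter into it. The warmer start increases evaporation, and the stage may draw heat from hot wells. Both would tend to compress the differences, making them poor explanations for a large RGD advantage.

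Could fixation or clustering inside cells shift the rods' absorption? It could change the size of the effect, but all wells are fixed alike, and formaldehyde should leave the gold intact. Any clustering caused by the coating is part of the treatment being compared. We might also wonder about rods sticking to plastic, although a monolayer covers most of the illuminated surface, and integrin binding gives RGD rods a much more obvious route to retention. DAPI absorbs negligibly at 808 nm under this kind of illumination.

That leaves the scope of the conclusion. Greater gold retention is the likely explanation, but she is not claiming internalisation, higher efficiency per particle or better tumour killing, so she does not need to demonstrate them.

We can accept her reading and go ahead as planned. I am fairly confident that the risk of an artefact creating this pattern is low, and that RGD-treated monolayers generate more heat under these conditions.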